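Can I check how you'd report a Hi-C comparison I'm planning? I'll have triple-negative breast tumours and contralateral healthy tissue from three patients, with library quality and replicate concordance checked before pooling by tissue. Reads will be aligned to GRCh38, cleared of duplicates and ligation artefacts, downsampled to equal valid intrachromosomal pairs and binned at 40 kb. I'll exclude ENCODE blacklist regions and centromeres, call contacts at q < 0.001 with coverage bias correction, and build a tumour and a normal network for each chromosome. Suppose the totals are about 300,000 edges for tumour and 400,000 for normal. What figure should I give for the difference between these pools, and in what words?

The first thing I'd ask of two edge totals is whether one pool simply had more power, because significant calls rise steeply with depth. You have matched valid intrachromosomal pairs after filtering and checked library quality, so there is little room for depth to explain a gap of 100,000 edges.

I'd also consider copy-number changes and rearrangements in the tumours. Coverage correction handles much of the former, though lost regions still have less power and junctions can add calls. These could contribute to the gap, as could differences in cell composition. They would matter if you claimed that cancer cells had lost a quarter of their loops, but they don't invalidate a description of the contacts called in these two pools.

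With normal as the reference, the difference is 100,000 out of 400,000, so give 25% fewer. I'd write: "At matched depth of valid intrachromosomal read pairs, the pooled tumour networks contained about 25% fewer significant intrachromosomal contacts than the pooled contralateral normal networks (approximately 300,000 versus 400,000; 40 kb bins, q < 0.001; three patients)." Keep the words "significant" and "pooled", since the total read pairs are equal by design and the figure describes the pools. The q threshold applies to individual contacts, so don't present it as a test of the difference between tissues.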